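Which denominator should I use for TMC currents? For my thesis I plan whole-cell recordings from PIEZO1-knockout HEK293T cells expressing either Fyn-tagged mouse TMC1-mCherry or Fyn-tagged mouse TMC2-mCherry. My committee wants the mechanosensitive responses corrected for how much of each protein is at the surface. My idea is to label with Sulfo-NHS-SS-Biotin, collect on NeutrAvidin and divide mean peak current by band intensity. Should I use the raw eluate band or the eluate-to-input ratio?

Neither will give a fair comparison. In this line, your TMC2 construct biotinylates well, but your TMC1 construct labels weakly even though imaging, fractionation and currents place it at the surface. Dividing by that band would inflate its apparent activity.

The cause is unsettled. Predicted structures suggest that six of its seven extracellular lysines might sit too near the membrane, with the seventh, K482, blocked by a salt bridge missing from human TMC1.

I would work through it this way.

1. Inspect each construct's predicted structure for free extracellular lysines.
2. If you have a version of the same mouse protein that is known to reach the surface, check that it labels. Good labeling of TMC2 or human TMC1 can't vouch for mouse TMC1.
3. Biotinylate each construct beside its version without Fyn, which stays inside the cell.
4. Image the same pairs by confocal microscopy with EGFP-CAAX. Using consistent thresholds, compute the Manders coefficient as EGFP intensity in mCherry-positive pixels divided by all EGFP intensity. Either tagged protein should average about half, against 1% or less without Fyn.
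5. Isolate plasma membranes and blot equal loads. Expect more TMC1 with Fyn, but also some signal from the control, so read this as a relative increase.
6. Keep biotinylation as a delivery test wherever it clearly separates a construct from its control. Where neither it nor imaging does, suspect poor delivery. Where only imaging does, keep the construct while fractionation confirms it.
7. If your argument requires actual insertion, stain an extracellular epitope on intact cells, because overlap can't prove that.

Don't divide by the Manders value instead, as it isn't the share of your protein at the surface. Give your committee current densities in pA/pF with the delivery evidence alongside, and make no claim about which protein passes more current per surface molecule.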